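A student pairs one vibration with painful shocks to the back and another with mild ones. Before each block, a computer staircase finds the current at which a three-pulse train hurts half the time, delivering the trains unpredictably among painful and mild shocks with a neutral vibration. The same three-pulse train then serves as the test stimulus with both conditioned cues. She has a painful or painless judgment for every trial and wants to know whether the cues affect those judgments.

**How do these judgments arise?**

Each records whether a borderline sensation crossed the person's pain threshold. Sensation fluctuates from trial to trial, so a fixed train sometimes hurts and sometimes does not. The staircase locates the current where both answers are equally likely, and a learned cue may shift that balance.

**Should she weaken the train before using it at test?**

No. That precaution matters when participants adjust the current themselves. A stimulus they control and anticipate can hurt considerably more once it is imposed among painful trials, even with fewer pulses. Her computer measured threshold with trains that were already imposed, unpredictable and surrounded by painful shocks. Those conditions stay the same at test, so she can use the staircase value unchanged.

**How should she analyze the results?**

For each person, she should subtract the proportion of painful tests with the safe cue from the proportion with the pain-paired cue, then report the mean difference and its confidence interval. Plotting the overall proportion by block provides the ordinary check for drift.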